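See malaria cysts in a mosquito's gut, and you might hastily call that mosquito a future transmitter. At high temperatures you would often be wrong, because many established infections never get to the salivary glands. You have to examine the glands.

Protein designers meet a similar trap. A little bundle of helices survives heating, yet grips its target poorly, possibly because the helices sit in the wrong arrangement. Ranking by melting temperature can lose the best binder. Both measurements stop short of the achievement we care about.

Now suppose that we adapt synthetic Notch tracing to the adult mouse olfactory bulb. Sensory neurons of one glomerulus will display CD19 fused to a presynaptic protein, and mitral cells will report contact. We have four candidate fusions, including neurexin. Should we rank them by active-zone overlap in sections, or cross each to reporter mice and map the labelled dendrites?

The first route again substitutes a promising sign for the finished job, and so risks passing failures. Overlap is our cyst, or our melting temperature. Selective labelling is our infected gland, or our tight binding. There is one difference: our tool may do too much, inventing connections, so we must examine cells that should stay dark.

Take the second route. In flies, neurexin fusions can label other glomeruli's neurons despite persuasive enrichment, probably through stray ligand. Findings vary among labs, and mice need their own test. Include synaptobrevin and syndecan, which can be selective in flies. Follow each labelled mitral cell's primary dendrite, and choose a fusion that marks the donor glomerulus's cells while marking others no more often than in ligand-free mice.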